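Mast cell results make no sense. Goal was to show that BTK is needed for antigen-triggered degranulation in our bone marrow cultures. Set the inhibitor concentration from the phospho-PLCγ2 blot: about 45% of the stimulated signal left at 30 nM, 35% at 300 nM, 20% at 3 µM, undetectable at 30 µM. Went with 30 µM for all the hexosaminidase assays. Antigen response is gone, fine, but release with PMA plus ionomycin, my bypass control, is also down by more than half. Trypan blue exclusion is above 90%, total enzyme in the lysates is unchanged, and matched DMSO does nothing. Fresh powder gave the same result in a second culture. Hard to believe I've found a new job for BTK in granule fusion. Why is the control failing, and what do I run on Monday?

Your control is most likely failing because 30 µM inhibits other targets. PMA plus ionomycin bypasses BTK, so suspect PKC or something else in the secretory pathway. The blot probably led you too high: over half the signal goes by 30 nM, while the rest takes a thousandfold more. That suggests BTK is inhibited early and other kinases, such as Syk, maintain the remainder. Leftover phosphorylation need not mean leftover function, though this varies between systems, so check it in your cells.

On Monday, run half-log dilutions from 1 nM to 30 µM against both antigen and PMA plus ionomycin, with a 30 minute preincubation and constant DMSO. Sensitize with IgE on Sunday. In parallel, blot BTK pY223 and total BTK about two minutes after antigen. I expect pY223 and antigen release to fall well before the bypass does. Use the lowest concentration where antigen release levels off with the bypass intact, with pY223 confirming that the drug engaged BTK. Accept some residual release, since even BTK knockout mast cells degranulate partially.

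Also spike 30 µM compound into supernatant from untreated, stimulated cells. Assay interference is unlikely given your lysates, but this takes only a few wells.

If the curves don't separate, switch to a selective inhibitor such as remibrutinib, which is useful confirmation anyway. For a covalent inhibitor, you can also test whether resistant BTK C481S restores release at your chosen dose. The definitive fallback is Btk knockout cells: if 30 µM still suppresses their bypass response, the effect is off target.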